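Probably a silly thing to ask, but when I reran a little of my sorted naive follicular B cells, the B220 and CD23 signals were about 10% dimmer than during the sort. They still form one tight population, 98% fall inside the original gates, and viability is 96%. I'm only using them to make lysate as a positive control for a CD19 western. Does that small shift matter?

That shift doesn't matter, so go ahead and make your lysate. Slight dimming after sorting is common, from photobleaching and some antibody loss, and it doesn't imply any loss of CD19 protein. A tight population with 98% in the gates and 96% viability is a good sort. Just wash the cells in cold, protein-free PBS before lysis, so serum or BSA from the collection tube doesn't inflate your protein measurement.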